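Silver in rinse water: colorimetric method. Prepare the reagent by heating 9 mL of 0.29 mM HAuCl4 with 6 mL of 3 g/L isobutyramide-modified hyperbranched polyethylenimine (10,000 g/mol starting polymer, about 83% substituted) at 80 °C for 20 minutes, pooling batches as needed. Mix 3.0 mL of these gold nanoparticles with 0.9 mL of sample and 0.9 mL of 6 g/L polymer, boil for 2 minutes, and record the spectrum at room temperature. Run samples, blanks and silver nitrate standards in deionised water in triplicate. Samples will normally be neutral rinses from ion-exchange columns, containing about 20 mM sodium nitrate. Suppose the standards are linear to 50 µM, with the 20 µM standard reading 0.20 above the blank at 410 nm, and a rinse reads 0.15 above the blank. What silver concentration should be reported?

Calibrating in deionised water assumes that the sample matrix leaves both the particles and silver deposition unchanged, so the sodium nitrate deserves a look. Salt aggregates citrate-stabilised gold by screening its charge, but your particles have a branched polymer coat, with plenty of excess polymer providing steric protection. The nitrate is also diluted to about 3.8 mM, well below the tens of millimolar usually needed to aggregate even citrate gold.

This polymer is thermoresponsive, so it may cloud on boiling, and salt can shift its cloud point. However, a few millimolar nitrate should shift it only slightly, the standards undergo the same heating, and the transition reverses on cooling before you read. Nitrate also neither precipitates nor appreciably complexes silver, and a neutral rinse should not disturb the amines that reduce it onto the gold. An error of even 10% would need a 0.015 absorbance change, which is unlikely from this little salt.

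The calibration slope is 0.20/20, or 0.010 per µM, so report 15 µM silver, about 1.6 mg/L, in the rinse. That is within the linear range, and no dilution correction is needed because standards and samples were diluted identically.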